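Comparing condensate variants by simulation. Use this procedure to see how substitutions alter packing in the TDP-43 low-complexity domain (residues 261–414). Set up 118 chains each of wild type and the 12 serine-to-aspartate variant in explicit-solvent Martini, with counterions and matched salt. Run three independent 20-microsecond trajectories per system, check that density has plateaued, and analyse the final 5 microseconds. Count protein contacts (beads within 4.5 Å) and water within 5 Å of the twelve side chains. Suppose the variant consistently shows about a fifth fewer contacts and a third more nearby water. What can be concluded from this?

Let's start with what we changed. Each chain gains twelve negative charges, so we expect more repulsion between chains and more hydration. Both measurements point that way.

Could our cutoffs manufacture this? Standard Martini beads are about 4.7 Å across, so 4.5 Å captures only the closest contacts and is sensitive to bead type. But we altered only twelve of 154 residues, whose side chains would take part in very roughly a tenth of contacts or fewer. Losing a fifth therefore suggests wider loosening. The water count is less independent evidence, because a charged bead attracts water even without any repacking. We can check both by using a cutoff near 6 Å, excluding bonded neighbours and examining the unchanged residues.

Could we be seeing incomplete relaxation? A density plateau doesn't guarantee full chain mixing, but three runs agreeing on a difference this large make a reversal unlikely.

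So we can conclude that, in this model, the twelve aspartates produce a more loosely packed condensate with better hydrated substitution sites, consistent with weakened self-association. We should treat the percentages as specific to the force field and cutoffs. Claims about saturation concentration, fluidity or real phosphorylation would need their own measurements.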